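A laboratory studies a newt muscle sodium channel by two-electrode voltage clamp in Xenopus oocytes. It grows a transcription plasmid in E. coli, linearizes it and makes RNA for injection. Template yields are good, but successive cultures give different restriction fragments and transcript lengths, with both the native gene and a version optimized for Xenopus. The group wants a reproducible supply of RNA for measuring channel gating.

Each transcript copies a plasmid that has passed through many bacterial generations. If the intact insert burdens its host, cells carrying deletions grow faster, and their ratio to intact carriers rises with every generation. A good yield can thus consist mostly of damaged templates.

The troublesome features, plausibly repeats or cryptic promoters, depend on the nucleotide sequence. Optimization for Xenopus pursues expression and can leave them in place. Since their locations are unknown, the broadest way to disrupt them is to change as many bases as the protein allows.

It follows that the design should minimize identity, which equals matching bases divided by coding length. Sequence cDNA amplicons directly, then select the most different synonym for each native codon, resolving ties away from the failed optimized gene. Remove new repeats, promoter-like motifs, GC extremes and rare-codon runs. Verify the translation and synthesize without supplier optimization.

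This mechanism is unproven, and the remedy rests on two frog genes. Check it by digesting and fully sequencing templates, including after regrowth, and compare currents with water-injected oocytes.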